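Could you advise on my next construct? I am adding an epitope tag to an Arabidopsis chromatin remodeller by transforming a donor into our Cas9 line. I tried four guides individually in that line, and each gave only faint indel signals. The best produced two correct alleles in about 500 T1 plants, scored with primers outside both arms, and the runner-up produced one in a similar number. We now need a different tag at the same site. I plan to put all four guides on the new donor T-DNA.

Your plan is reasonable. Extra cassettes are a concern when one guide already delivers a few percent precise knock-ins, because they may then reduce the yield without improving cutting. Your guides cut weakly, and the best gives about 0.4% precise events. You have no efficient construct to spoil, and you have already tried the runner-up, so build the four-guide version.

Dip it alongside the new donor carrying only your best guide. Measure indels in about twenty transformants from each to see whether cutting rises. Keep your present genotyping, accepting a plant only when the outside primers amplify the correct full-length allele.

Until you know the new rate, budget from the old one. A 95% chance of at least one event takes about 3/p plants, which is 750 at p = 0.004. You can stop sooner once you have the lines you need.

Reports on adding guides vary between labs, so a gain is not guaranteed. Before adopting the design for further tags, compare the two precise counts with Fisher's exact test.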